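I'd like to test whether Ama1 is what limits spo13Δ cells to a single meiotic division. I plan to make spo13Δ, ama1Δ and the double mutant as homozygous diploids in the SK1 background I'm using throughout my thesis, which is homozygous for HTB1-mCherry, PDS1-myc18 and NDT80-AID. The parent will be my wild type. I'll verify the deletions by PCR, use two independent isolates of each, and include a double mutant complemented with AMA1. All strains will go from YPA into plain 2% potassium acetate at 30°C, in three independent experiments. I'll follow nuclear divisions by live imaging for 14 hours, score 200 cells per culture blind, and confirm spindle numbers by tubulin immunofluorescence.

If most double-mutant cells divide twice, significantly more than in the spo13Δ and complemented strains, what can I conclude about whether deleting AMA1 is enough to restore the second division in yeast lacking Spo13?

Your comparisons would make a good case that losing Ama1 causes the extra division in these strains. Independent isolates and complementation argue against a stray suppressor, blind scoring limits bias, and the spindle staining should keep you from mistaking nuclear fragmentation for a second division.

The word I'd hesitate over is "enough", because your double mutant also carries three homozygous tagged genes. I'm least worried about Htb1-mCherry, which has no close connection to the mechanism. Pds1 is different, since it is the separase inhibitor and a substrate of the APC/C that Ama1 activates. Eighteen myc copies could alter its turnover or function, and every Pds1 molecule in your cells carries them. Ndt80, meanwhile, drives expression of the cyclins, Cdc5 and Ama1 itself. With no auxin in your acetate, induced degradation isn't a concern, but the degron is still attached and could change the protein's level or activity.

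Either tag could be harmless in the parent and still matter without Spo13, where the number of divisions is sensitive to the timing of APC/C activity. Suppose tagged Pds1 brings those cells close to managing a second division, and deleting AMA1 tips them over. The single mutant would divide once, the double would divide twice, and complementation would reverse it. You would get exactly your predicted result in every isolate, even though deleting AMA1 might do much less in untagged cells. None of your controls can expose that, because they all share the tags.

I can't say that such an interaction is more likely than not, but it is plausible enough that I wouldn't make the general claim yet. You could conclude that deleting AMA1 restores the second division in this tagged background. To go further, make spo13Δ and the double mutant in untagged SK1 alongside the others, and score fixed time courses with DAPI and your tubulin staining. If most of those double mutants also divide twice, you can say with confidence that the deletion is enough in SK1.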